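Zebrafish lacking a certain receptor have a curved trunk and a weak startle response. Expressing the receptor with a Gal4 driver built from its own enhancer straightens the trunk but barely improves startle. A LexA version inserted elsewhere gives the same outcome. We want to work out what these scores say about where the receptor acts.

Assume, for illustration, additive effects. Rescued startle is R = W − U − D, where W is wild-type performance, U the unrescued deficit, and D harm from the driver. Blaming missing cells assumes D = 0, yet an enhancer fragment can itself impair behavior while sparing shape. Both drivers carry it, so repetition cannot separate U from D.

Normal fish carrying only the driver score W − D, so test each driver that way, at the rescue copy number. Then eliminate D by rescuing with an unrelated enhancer that covers the candidate neurons and is harmless alone. Consider missing cells if a deficit remains.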